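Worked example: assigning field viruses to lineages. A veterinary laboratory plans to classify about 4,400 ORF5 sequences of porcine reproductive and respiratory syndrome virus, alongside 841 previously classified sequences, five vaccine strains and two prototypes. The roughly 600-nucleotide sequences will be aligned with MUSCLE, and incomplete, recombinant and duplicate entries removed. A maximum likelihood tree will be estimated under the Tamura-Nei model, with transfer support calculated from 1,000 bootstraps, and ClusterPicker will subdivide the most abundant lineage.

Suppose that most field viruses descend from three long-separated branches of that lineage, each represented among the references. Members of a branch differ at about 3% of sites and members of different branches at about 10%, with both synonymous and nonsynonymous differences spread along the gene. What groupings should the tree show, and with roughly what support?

The tree should show three distinct clades within the abundant lineage, each containing its own references, with transfer support of roughly 0.9 to 1.0. Across 600 nucleotides, members of one branch differ at about 18 sites and members of different branches at about 60. That leaves roughly 20 changes along the stem of each branch. Because these are spread along the gene, nearly every bootstrap sample will retain plenty of them, and transfer support tolerates the occasional wandering sequence in a large tree. Shallow relationships within each clade will be less certain. ClusterPicker should recover the same three groups, given a distance threshold above the largest within-branch distances and below those between branches.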